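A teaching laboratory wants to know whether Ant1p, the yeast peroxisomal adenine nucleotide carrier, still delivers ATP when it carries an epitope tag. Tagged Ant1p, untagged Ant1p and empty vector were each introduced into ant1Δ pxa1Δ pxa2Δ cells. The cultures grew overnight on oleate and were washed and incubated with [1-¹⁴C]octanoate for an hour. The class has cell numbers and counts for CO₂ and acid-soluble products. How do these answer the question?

Start from the origin of the counts. Octanoate must be activated inside the peroxisome, which consumes ATP. Oxidation then sends its label into CO₂ or acid-soluble products, so:

Rate = (labelled CO₂ + acid-soluble products) / (time × cell number).

The host has a residual ATP supply, probably through Aac2p, that supports roughly a tenth of normal oxidation. The carrier's contribution is therefore:

Gain = rate with carrier − rate with empty vector.

This gain reveals transport provided that the medium leaves the carrier free to work. That condition can fail for the acyl-CoA transporters ABCD2 and ABCD3. Oleate becomes oleoyl-CoA, a good substrate that apparently competes with ATP, so those proteins should be tested after growth on ethanol without added fatty acids.

Here the protein is Ant1p, which does not transport acyl-CoA and is readily detected after oleate growth. Use the existing counts, calculate both gains, and judge them against replicate variation. A clear gain with tagged Ant1p indicates that it still delivers ATP. If only untagged Ant1p gives a gain, the tag probably impairs function, abundance or targeting.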